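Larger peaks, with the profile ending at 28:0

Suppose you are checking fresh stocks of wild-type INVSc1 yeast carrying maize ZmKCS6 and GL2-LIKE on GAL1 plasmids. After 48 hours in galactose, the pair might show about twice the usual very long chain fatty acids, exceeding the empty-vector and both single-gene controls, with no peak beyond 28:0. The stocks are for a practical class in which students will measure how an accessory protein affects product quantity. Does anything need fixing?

Nothing needs fixing. This is the expected profile for these proteins under galactose induction, and it shows the effect the class is meant to measure.

The same profile would be misleading if it were used to decide whether GL2-LIKE can help make longer chains. For that question, you would express the pair from the GPD promoter and grow it in glucose for 72 hours, conditions under which it makes 30:0. Your students will be measuring quantity, however, and GAL1 in wild-type INVSc1 is adequate for showing that GL2-LIKE changes the synthase's output. New plasmids and an extra day of growth are unnecessary.

Finish the stock check in the ordinary way. Normalize the peak areas to your internal standard and the mass of cells extracted, then add up the very long chain fatty acids for each strain. Have the worksheet ask students to compare the pair's total with the totals for all three controls. Release the stocks to the class with the 48-hour galactose protocol unchanged.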